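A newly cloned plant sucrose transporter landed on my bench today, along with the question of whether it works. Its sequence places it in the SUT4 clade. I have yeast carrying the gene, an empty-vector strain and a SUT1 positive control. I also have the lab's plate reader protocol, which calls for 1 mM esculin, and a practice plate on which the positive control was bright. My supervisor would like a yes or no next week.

Before I start, I should ask whether a "no" from this protocol would mean anything. Uptake follows v/Vmax = S/(Km + S), where S is the substrate concentration. Supposing a Km of 8 mM, my protein would run at 11% of capacity in 1 mM esculin and 50% in 8 mM. If its capacity is also small, the usual recipe could make it indistinguishable from empty vector while high-affinity SUT1 glows. Concentration is therefore my main decision.

I will make 8 mM my starting condition and run 1, 2 and 4 mM beside it, making sure everything stays dissolved. Each level needs its own empty-vector wells because background can climb too. The buffer will be 25 mM citrate at pH 5, and I will keep out high calcium, which inhibits uptake.

I will resuspend each cell pellet in 200 µL of esculin solution and shake for 60 minutes at 30 °C. Then I will spin at 1,300 × g for five minutes, wash twice with 200 µL of buffer, and read at 367 nm excitation and 454 nm emission. After dividing by OD600, I will pick a concentration that repeatedly separates my strain from its matched background. Only then will I tune the pH.

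Next I must show specificity by including 20 mM sucrose during uptake, with glucose and sorbitol in separate control wells. With so little excess competitor, losing about half the signal would satisfy me, provided the controls lose much less. Any mutant work waits until this passes.

The 8 mM figure comes from potato SUT4 with little replication, and other labs have had mixed success, so my own series has to decide. If it stays flat, the protein might miss the plasma membrane or reject esculin. My answer would then be "unresolved" until I have tried radiolabelled sucrose.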